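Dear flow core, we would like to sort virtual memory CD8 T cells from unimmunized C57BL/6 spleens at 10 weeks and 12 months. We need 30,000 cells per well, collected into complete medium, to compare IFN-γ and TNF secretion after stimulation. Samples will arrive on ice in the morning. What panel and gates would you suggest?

Thank you for the details. Your comparison assumes that equal numbers of selected cells contain equal numbers of the type you want. Surface markers seldom belong to a single lineage, and the share of other cells can differ between groups. Zebrafish researchers meet this when a macrophage reporter also marks neutrophils, so that blocking neutrophils seems to reduce macrophages.

The standard virtual memory gate can collect Ly49+ regulatory cells, which peak near your older age. Those expressing Helios make little or no IFN-γ or TNF, so dilution could masquerade as declining function.

We suggest splitting by Ly49 during the sort. Gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi, then CD122hi CD49dlo. Give clone 14B11 its own channel, adding Ly49A and Ly49G2 for stricter exclusion. Experience differs between labs, so please check the Ly49+ share in each mouse and stain a fixed aliquot for Helios. We will collect both fractions, and you should compare ages using 30,000 Ly49− cells per well.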